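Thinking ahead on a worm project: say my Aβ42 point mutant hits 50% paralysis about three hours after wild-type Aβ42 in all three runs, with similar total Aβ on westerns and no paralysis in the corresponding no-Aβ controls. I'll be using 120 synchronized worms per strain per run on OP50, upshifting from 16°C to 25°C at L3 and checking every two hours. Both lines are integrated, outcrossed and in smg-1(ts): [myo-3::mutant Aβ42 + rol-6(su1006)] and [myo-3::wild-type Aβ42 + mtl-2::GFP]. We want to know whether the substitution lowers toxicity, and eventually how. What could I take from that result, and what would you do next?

Paralysis in this inducible system generally takes about a day after upshift, so three hours is a change of roughly 10 to 15%. With 120 worms and a spread of a few hours, each median has a sampling error well below an hour. Two-hour checks can resolve such a shift, and agreement across three runs would make a real difference between the lines convincing.

Those repeats, however, all compare the same two lines, and only the mutant line is a roller. The rol-6(su1006) collagen twists the cuticle and the attached body-wall muscles, changing the very movement used to score paralysis. It need only move the point at which a weakening worm is called paralyzed by one or two checks to account for the whole result. The size and direction of that bias are uncertain. The no-Aβ controls show that neither marker causes paralysis alone, but animals that never approach the endpoint cannot reveal a shift in its timing.

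Dose is a risk of similar size. If onset roughly tracks accumulation, 10 to 15% less Aβ could produce the delay, and that difference would look similar on an ordinary western. Separately integrated arrays can easily differ that much. Outcrossing removes most unlinked mutations but leaves the marker, copy number and insertion site, while the shared smg-1 background, food and upshift remove the main differences in induction conditions.

The result would therefore show that this mutant line paralyzes later, without yet establishing that the substitution lowers toxicity.

The next step, ideally before the three runs, is to rebuild the mutant with mtl-2::GFP so that the markers match. Then compare two or three independent integrants per construct, relating paralysis time to Aβ quantified in the linear range before onset. If mutant lines are consistently later at comparable Aβ levels, proceed to mechanism, starting with oligomer formation. If the delay disappears or follows dose, the original difference gives no grounds for a mechanistic project.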